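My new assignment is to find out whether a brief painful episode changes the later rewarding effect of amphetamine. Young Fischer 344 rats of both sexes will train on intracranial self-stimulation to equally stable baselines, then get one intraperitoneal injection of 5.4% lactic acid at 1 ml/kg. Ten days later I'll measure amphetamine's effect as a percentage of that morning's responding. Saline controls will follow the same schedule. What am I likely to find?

The obvious worry is that ten more days of practice will change responding, but the saline controls cover that.

What bothers me more is that "brief" is assumed for two kinds of animal receiving the same insult. Groups that perform alike undisturbed can differ greatly in how hard they're hit and how long they stay down. Scoring against a fresh daily reference then hides any deficit that remains.

If my females are still depressed on day ten, their denominator will be small, and even an ordinary rise after amphetamine will look large. I could end up reporting that past pain sensitises female reward when those rats had simply never recovered.

There's a specific reason to suspect the females. In Fischer rats, they can need only 1.8% to lose as much maximal rate as males lose at 5.4%. One exposure to 5.4% can all but end their responding, with baseline still not regained after a fortnight. That persistence rests on very few animals, the cause is unknown, and other labs' results are mixed, so I must check sensitivity here.

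I'll step up the concentration in a few rats of each sex, starting females at 0.9% and never giving them 5.4%. I'll adopt whichever strengths produce similar, partial losses of maximal rate, and analyse the sexes separately. No rat gets amphetamine until it's back at its original, pre-acid baseline.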